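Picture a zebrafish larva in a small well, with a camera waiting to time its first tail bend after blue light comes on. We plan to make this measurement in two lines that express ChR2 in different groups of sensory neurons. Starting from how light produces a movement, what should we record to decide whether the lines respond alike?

Latency reflects light driving spikes until a circuit triggers movement. Pulses synchronize spikes more than ramps, and sustained light desensitizes ChR2, so agreement under one input need not extend to the other. Indeed, nociceptor and all-afferent mouse lines that look similar under pulses diverge under ramps, with the latter varying widely within animals. In these fish, that response remains to be measured. Since averaging discards such spread, calculate each larva's coefficient of variation, CV = SD/mean. Give every larva pulses and about seven slow ramps, then compare lines on per-larva median latency and CV under each waveform.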